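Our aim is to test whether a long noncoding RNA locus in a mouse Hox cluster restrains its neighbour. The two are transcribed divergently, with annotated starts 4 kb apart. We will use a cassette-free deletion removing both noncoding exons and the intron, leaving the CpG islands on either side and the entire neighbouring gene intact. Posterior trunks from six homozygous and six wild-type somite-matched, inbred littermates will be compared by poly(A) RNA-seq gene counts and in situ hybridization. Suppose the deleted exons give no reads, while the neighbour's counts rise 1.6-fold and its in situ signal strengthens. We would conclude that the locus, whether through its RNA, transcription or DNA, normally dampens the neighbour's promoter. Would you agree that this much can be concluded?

The claim leaves RNA, transcription and DNA open, so I needn't separate those. There is no cassette to supply a foreign promoter, and inbred, somite-matched littermates deal with background and stage. Dissection could shift Hox counts, but it wouldn't strengthen the in situ signal.

That leaves the step from more RNA over the neighbour to more activity at its promoter. Gene counts sum reads over annotated exons wherever the transcript began, and an in situ probe is equally blind to the start site. Could this deletion send other transcripts through the gene?

The pair is divergent, so I expect the order to be far CpG island, noncoding locus, near CpG island, neighbour. Both islands survive, and islands often initiate transcription in both directions. Anything running from the far island towards the neighbour would be on the neighbour's own strand, and might normally terminate within the noncoding locus. The deletion would remove those termination signals and bring the island closer. The transcript could then run or splice into the neighbour's exons and use its poly(A) site.

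I don't know that this happens, but a few kilobases is no obstacle to a polymerase, and extra RNA at 60% of the normal level would explain both readouts with the neighbour's promoter unchanged. It might not even make protein. The absence of reads from the deleted exons only confirms the deletion, and strand-specific counting wouldn't separate two transcripts on the same strand.

The explanations do differ at the 5′ end. Read-through predicts upstream coverage or new splice junctions entering the gene in mutants, which I can look for in the same libraries. Derepression predicts more transcripts beginning at the normal start.

So I would conclude only that the deletion increases RNA containing the neighbour's sequence. Before attributing that to its promoter, I would inspect the reads across the deletion junction and intervening DNA, and quantify capped 5′ ends in both genotypes, preferably in nascent RNA so that they reflect initiation.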